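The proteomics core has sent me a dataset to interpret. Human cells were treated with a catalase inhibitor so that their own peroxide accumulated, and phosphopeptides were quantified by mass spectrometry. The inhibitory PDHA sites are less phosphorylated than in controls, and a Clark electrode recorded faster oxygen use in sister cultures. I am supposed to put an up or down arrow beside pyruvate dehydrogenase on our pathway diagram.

My provisional arrow points down. Accumulating peroxide can reversibly oxidize three DLAT cysteines and inhibit the complex despite PDHA dephosphorylation. Phosphopeptide measurements miss that, and the electrode may be registering glutamine use.

Before committing, I will assay the enzyme in mitochondria from both groups, prepared with phosphatase inhibitors and without reductants that could reactivate it, and normalize to protein. I will also repeat the electrode run under glutaminase blockade. Other laboratories disagree about this inhibition, so the arrow stays dashed until I have confirmed it here.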